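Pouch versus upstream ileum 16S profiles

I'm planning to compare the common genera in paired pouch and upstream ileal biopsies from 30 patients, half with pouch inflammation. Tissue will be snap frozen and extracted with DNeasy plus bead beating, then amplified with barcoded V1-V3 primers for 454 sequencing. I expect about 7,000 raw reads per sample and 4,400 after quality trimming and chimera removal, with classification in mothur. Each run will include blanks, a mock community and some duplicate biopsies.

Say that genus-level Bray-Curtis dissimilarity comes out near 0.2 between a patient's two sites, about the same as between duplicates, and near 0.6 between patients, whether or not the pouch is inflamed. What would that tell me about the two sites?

Let's start with what Bray-Curtis responds to, which is differences in read proportions, mostly among abundant genera. Could losing nearly 40% of our reads hide those? At 4,400 reads, a genus at 1% still yields about 44, and one at 10% about 440. We would need to fall to a few hundred reads before common genera became poorly measured.

Could something else make the sites look alike? Biopsies carry little bacterial DNA, so reagent contaminants might dominate both. But then different patients would also look alike, whereas we see 0.6, and our blanks provide a direct check. Shared luminal fluid could contribute too, but it would have to swamp the tissue-associated bacteria, and real mixing between adjoining segments is expected anyway.

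Now suppose the sites really held very different communities. We would see paired distances rise above the duplicate value towards the between-patient value, and they don't.

So we can conclude that a patient's pouch and upstream ileum have essentially the same common genera in similar proportions, to within biopsy-to-biopsy variation, with or without inflammation. The individual matters far more than the site. That leaves room for differences in rare taxa, strains or total load, and for inflammation shifting both sites together.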